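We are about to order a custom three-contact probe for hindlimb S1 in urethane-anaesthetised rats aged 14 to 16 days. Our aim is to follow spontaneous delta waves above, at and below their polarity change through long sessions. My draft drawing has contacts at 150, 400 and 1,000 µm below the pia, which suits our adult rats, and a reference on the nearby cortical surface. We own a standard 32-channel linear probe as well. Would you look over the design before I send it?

These waves arise when synaptic current enters neurons, making the surrounding tissue negative, and returns elsewhere, making it positive. In your pups the main sink lies in layer VI, and the upper layers carry return current. Strong middle-layer sinks come later, although layer thickness is already adult-like. Expect a gradual reversal at about 750–900 µm, in layers IV–V, and the largest negativity in VI. The adult pattern, reversing near 400 µm and peaking in V, cannot be copied or scaled down. Your first two contacts would both be positive, and the third might be nearly flat.

Redraw the contacts at roughly 200, 850 and 1,500–1,600 µm, and move the reference to the neck, since a nearby one distorts the profile.

These targets rest on few animals, and the outer two are anatomical estimates. Before ordering, record several pups with your linear probe. Align to the pia, compute mean squared voltage at 0.5–3 Hz, and confirm opposite signs across the trough. Set the middle contact at the median trough depth and note the spread. Expect weak signals and a broad minimum.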